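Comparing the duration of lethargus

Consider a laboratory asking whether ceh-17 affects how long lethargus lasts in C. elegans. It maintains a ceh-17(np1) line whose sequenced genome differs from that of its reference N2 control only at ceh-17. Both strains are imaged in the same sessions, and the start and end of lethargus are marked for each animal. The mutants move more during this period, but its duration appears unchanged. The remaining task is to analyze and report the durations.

An ordinary comparison of the two strains is appropriate. Subtract each animal's start time from its end time, then estimate the mean difference between genotypes, with recording session as a blocking factor. Give a confidence interval. If it excludes changes large enough to matter, conclude that the mutation has no appreciable effect on lethargus duration under these conditions.

More work is needed when a mutant's background is unknown or differs from the control's. As distributed by the stock center, ceh-17(np1) comes with fln-2(ot611), and that allele or some other passenger conceals its low quiescence. Users of that stock must genotype and outcross it before trusting normal totals. They should also examine whether sleep lengthens after extended motion, since this response is faulty with or without the masking background.

Here the genome sequence has already settled the matter. The line differs from reference N2 only at the gene of interest, so further crosses would add nothing. Increased movement is also compatible with unchanged duration, because an animal can sleep less within an equally long lethargus.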